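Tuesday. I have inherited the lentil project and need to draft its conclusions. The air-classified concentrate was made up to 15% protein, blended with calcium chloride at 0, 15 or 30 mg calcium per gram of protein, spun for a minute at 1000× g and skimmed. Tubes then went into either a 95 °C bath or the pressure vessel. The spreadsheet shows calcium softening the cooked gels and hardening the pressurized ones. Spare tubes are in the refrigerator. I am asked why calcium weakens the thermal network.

That one-minute spin bothers me, because the calcium was already in. If the paste had weakly gelled, it would have kept its air. Cooking would merge the bubbles into holes and pressure would shrink them, so I could get this spreadsheet without any network weakening.

I will slice spares from all six treatments and photograph the faces. Electron micrographs would cover too little area. Then I need the storage modulus, G′, which holes usually disturb less than fracture: roughened plate, strain sweep, then 1 rad/s within the linear range. Matching cores get two compressions, with the second force area over the first giving cohesiveness.

If G′ holds while holes grow and hardness and cohesiveness drop, I will write that defects are likely. If G′ drops with hardness and the faces are solid, weakening becomes plausible.

I should also check fresh paste, where a loss modulus below G′ would warn of air retention. Degassing before folding in calcium is an unvalidated control, but I can see whether holes diminish and hardness returns. Coarse aggregation stays on my list meanwhile.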